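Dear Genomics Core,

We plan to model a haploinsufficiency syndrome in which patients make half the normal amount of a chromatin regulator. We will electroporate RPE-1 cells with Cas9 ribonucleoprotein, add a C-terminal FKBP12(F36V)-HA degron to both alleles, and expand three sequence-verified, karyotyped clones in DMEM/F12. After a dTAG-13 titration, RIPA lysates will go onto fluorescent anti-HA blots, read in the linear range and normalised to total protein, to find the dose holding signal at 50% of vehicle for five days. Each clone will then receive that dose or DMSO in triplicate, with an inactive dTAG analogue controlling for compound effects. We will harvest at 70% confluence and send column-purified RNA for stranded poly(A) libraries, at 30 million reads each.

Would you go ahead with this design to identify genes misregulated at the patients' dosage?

The number everything rests on is 50%, so I want to know what it is half of. Patients have half the normal amount of native protein, whereas your titration gives half the amount in a vehicle-treated, tagged clone. Those agree only if tagging leaves abundance unchanged. A C-terminal degron can alter expression or destabilise a protein without any ligand, and both alleles carry it here. As a rough illustration, a clone starting at 60% of normal would end at 30%, so the control would already resemble the patients and the treated cells would model a more severe loss.

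I cannot see anything in the plan that would reveal this. Anti-HA cannot detect the untagged parental protein, sequencing and karyotyping do not measure abundance, and all three clones could share the same offset. The inactive analogue reasonably addresses compound effects, but says nothing about the tag.

I also wonder whether the blot samples the whole protein pool. RIPA can leave tightly bound chromatin proteins in the pellet. That loss would drop out of the ratio if the same proportion were extracted at every dose, but dTAG may clear soluble and chromatin-bound molecules at different rates. Halving the extracted signal could then leave the working pool largely intact.

Other worries seem smaller. Partial degradation could drift, but you are selecting a dose that holds for five days. Clonal differences are handled by comparing each clone with itself, and harvesting at matched confluence limits density effects.

I would go ahead only after two changes. First, blot the clones beside parental RPE-1 using an antibody against a native epitope unaffected by the tag, keep clones with near-parental baselines, and set the dose to half the parental level. Second, make those measurements in whole-cell SDS lysates treated with nuclease. I cannot tell whether this particular protein is affected, but I am confident that the present calibration carries a real, undetectable risk of profiling the wrong dosage.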